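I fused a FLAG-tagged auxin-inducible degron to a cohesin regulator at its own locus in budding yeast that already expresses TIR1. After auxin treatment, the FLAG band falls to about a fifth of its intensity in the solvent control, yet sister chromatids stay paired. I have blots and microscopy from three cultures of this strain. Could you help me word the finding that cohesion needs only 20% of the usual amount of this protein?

First find out whether your degron strain starts with the usual amount. Editing a locus can raise or lower expression before any auxin is added, and FLAG cannot reveal this because the parent has no FLAG band.

1. Grow the untagged TIR1 parent and independent degron transformants with auxin and with solvent, in at least three biological replicates. Harvest at the same cell cycle stage.
2. Quantify the regulator with an antibody against the native protein or by targeted mass spectrometry, and normalise for loading.
3. Calculate the baseline, B = untreated degron strain / untreated parent, and the fraction remaining, r = treated / untreated degron strain. Their product, W, is the fraction of wild type left. Give uncertainties for all three.
4. Confirm that auxin leaves the parent's expression and growth alone, and that FLAG gives a similar r.
5. Score cohesion in all four conditions.

Your 20% holds if B is close to one. If B were four, the treated cells would retain 80% of normal, and you would need deeper depletion to test the requirement. For now, write "reduced by 80% relative to the untreated degron strain".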